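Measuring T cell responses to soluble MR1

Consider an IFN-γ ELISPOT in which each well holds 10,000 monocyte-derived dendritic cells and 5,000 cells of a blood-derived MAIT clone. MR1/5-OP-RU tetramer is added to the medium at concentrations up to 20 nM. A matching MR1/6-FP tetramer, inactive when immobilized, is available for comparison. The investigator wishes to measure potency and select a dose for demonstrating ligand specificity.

A negative control must be validated at the dose and in the format in which it is used. Immobilized tetramer tests direct recognition, whereas dendritic cells internalize the reagent and can transfer its cargo to their own MR1. In their presence, MR1/6-FP may activate T cells at the upper end of a titration. Treating it as zero throughout would exaggerate specificity there.

Prepare matched dilutions of both tetramers from 0.002 pM to 20 nM, with both cell types in every well. Define background using cocultures without tetramer, and draw each reagent as a separate curve. Expect 5-OP-RU to reach half its maximum at roughly 0.2–1 pM and to saturate early. Inspect the 6-FP curve for a late rise. If it rises without leveling off, report the concentration at which it leaves background, since no reliable EC50 can be fitted.

Select a dose giving a clear, submaximal agonist response while the control is still at background. The rise is unexplained and documented for only one clone, so its onset and height must be determined locally.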